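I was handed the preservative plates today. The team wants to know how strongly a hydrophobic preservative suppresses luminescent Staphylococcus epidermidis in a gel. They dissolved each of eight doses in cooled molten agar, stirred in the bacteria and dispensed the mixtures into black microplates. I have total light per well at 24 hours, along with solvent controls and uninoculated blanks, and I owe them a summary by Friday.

Most people would first plot light as a percentage of the control. Is there a reason I shouldn't? Agar misleads when an antibiotic must spread from a colony and fails to reach the wall, leaving a bright rim that hides the effect. That would send me to a broth reporter. Here, though, the preservative was mixed throughout before the gel set, so edge and center received the same dose, with no colony competing. I'll subtract the blank mean, divide by the blank-corrected solvent control and fit the ordinary dose-response curve.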